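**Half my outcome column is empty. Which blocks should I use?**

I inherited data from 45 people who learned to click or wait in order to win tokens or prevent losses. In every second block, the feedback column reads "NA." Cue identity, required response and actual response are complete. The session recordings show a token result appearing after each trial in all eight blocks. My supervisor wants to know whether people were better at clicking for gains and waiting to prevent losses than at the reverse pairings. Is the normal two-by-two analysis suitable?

**Accepted answer**

Yes, and you can use all eight blocks. The deciding detail is in your recordings, which show that participants always received their results.

Had those results really been withheld, you would split the data by block type and anticipate more Pavlovian bias in the blocks without them. People may feel less in control or become more cautious when consequences are invisible, and clicking can decline especially for loss cues. A gap in a log file cannot do that to anyone.

Mark a trial correct when the actual response matches the required one. Average within each person's four conditions, then run your action × valence repeated-measures analysis. For an effect size, add click-to-win and wait-to-avoid accuracy, and subtract click-to-avoid and wait-to-win accuracy. A mean above zero is the pattern your supervisor asked about. Give its confidence interval and plot the four means.

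The empty column would matter for a reinforcement-learning model, which needs each outcome. You could recover those from the recordings, but your accuracy analysis can proceed now.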